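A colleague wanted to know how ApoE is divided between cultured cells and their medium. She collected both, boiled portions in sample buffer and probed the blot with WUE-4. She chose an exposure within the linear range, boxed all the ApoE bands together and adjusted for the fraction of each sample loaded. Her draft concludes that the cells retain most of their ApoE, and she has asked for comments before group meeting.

Review: Repeat the blot with neuraminidase-treated medium and lysate, each beside its own mock digest. ApoE outside cells is often more heavily sialylated than ApoE inside them, and this antibody under-reads sialylated forms even after boiling. Her careful densitometry could thus make efficient export look like retention.

She should start from SDS-free material, such as a Triton lysate, and hold matched portions at 37°C for an hour with or without broad-specificity enzyme. Digestion is finished when the slower bands have joined the faster one and additional enzyme brings no further increase. She also needs a lane of enzyme alone and a fresh check for saturation.

The share outside the cells is then M / (M + C), using digested medium and cell signals scaled to the entire dish. If digestion raises both by the same factor, her original estimate stands. If the medium gains more, she has overstated retention. Support for this behavior comes from limited work in liver cells, so her own pairs should decide the matter.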